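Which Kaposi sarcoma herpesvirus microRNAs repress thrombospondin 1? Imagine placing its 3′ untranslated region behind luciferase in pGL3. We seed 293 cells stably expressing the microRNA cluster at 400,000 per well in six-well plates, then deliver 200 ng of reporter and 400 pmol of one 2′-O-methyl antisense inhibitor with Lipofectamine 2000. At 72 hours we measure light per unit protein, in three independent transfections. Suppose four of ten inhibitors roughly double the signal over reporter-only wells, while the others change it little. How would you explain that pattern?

Let's follow one cell. It is already making the viral microRNAs and loading them into Argonaute when lipid complexes deliver the reporter and an inhibitor. The inhibitor binds its matching microRNA, and any reporter message which that microRNA would have repressed now yields more luciferase. The cell divides over the next three days, but 2′-O-methyl oligonucleotides are fairly stable and luciferase turns over within hours, so our reading should still reflect the inhibited state.

The cell also receives a lot of oligonucleotide, roughly 200 nM if we assume 2 mL of medium. Could that raise the signal regardless of the untranslated region, by changing plasmid delivery or stressing the cell? Reporter-only wells can't tell us, and normalising to protein doesn't correct for delivery. But six other inhibitors bring the same dose and chemistry and do little. A general dose effect would have to double the signal while sparing those six, so it is a poor explanation.

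Could the effect instead depend on sequence while bypassing our insert? An inhibitor might alter promoter activity indirectly, or free a site elsewhere in the luciferase transcript. That is possible for an individual hit, and pGL3 without the insert would reveal it, but nothing here suggests it accounts for four reproducible doublings. Meanwhile, twofold is an ordinary size for relief of microRNA repression, and a long untranslated region can carry sites for several microRNAs.

So the likeliest explanation is that the four corresponding microRNAs each help repress the reporter through the thrombospondin 1 3′ untranslated region, and blocking any one relieves part of that repression. The other six show no detectable contribution under these conditions. To establish direct binding, we would mutate each candidate's seed-match sites and look for loss of the response to its inhibitor.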